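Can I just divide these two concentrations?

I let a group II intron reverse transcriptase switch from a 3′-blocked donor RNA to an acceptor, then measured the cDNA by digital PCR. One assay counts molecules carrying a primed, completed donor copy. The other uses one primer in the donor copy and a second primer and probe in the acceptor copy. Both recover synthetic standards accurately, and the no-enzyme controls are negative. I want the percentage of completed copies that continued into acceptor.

People usually count cDNAs of the expected length, which can overstate switching. Jumps into another donor, even a blocked one, and starts by free primer can give similar lengths with no acceptor, so gel bands need sequencing to establish their acceptor share. Your second assay already requires donor and acceptor copies in the same molecule, so those look-alikes cannot score in it. Go ahead and divide. After accounting for dilution, the percentage is 100 × donor–acceptor concentration / completed-copy concentration.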